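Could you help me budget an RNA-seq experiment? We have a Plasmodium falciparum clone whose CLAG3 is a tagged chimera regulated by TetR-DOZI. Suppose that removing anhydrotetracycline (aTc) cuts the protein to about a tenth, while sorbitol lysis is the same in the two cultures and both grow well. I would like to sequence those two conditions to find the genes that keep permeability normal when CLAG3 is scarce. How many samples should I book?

Hold the booking until you know that permeability is normal. Equal lysis shows only that your cultures resemble each other. A tagged, chimeric CLAG3 knockdown line can be impaired even on aTc, with no detectable further change on withdrawal. You could end up paying to explain a normal phenotype that neither culture has.

First, grow the unmodified parent and your clone, each with and without 2 μM aTc. Time inhibitor-free lysis of stage-matched cells in 280 mM sorbitol in at least three independent trials. Take the reciprocal of each half-time and compare both clone arms with the parent, correcting for any effect of aTc on the parent.

If the clone matches the parent, your premise holds, although the leftover CLAG3 may simply be enough and compensation remains a guess. Three independent cultures per condition would be a reasonable start.

If both arms are equally low, report that deficit without attributing it to CLAG3 abundance or calling CLAG3 unnecessary. Then blot against the parent with an antibody to native CLAG3, and assay a second clone before spending the sequencing money.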